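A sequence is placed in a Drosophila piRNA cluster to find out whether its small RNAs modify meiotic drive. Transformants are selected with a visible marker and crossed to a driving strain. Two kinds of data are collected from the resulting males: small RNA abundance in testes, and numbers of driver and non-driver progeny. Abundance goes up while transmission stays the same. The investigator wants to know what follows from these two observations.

The selection marker is still inside the cluster, so the chromosome has gained both a sequence and, typically, a strong promoter. Write the transmission change as E + M + I, where E is the insert's effect, M the marker's, and I their interaction. If the promoter renders the RNAs inactive, I cancels E. The sum can then vanish although E is substantial. Sequencing counts inactive RNAs too, and extra progeny merely estimate the same sum better.

Removing the marker eliminates M and I. Accordingly, recombine flanking loxP sites with Cre, breed out Cre, and validate the remaining insert by PCR. Assay background-matched parental, marked and marker-free males, at least ten apiece, and remeasure their RNAs. Calculate transmission as D/(D + wN), with D driver progeny, N non-driver progeny, and w their ratio from heterozygous females. Marker-free minus parental transmission estimates E. The interaction may be zero, since evidence for it is limited to a single construct.

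Attributing E to the RNAs predicts that raising them from their native locus will act similarly. Kipferl knockout tests that prediction only if replicated sequencing finds these small RNAs elevated in the assayed genotype's testes. Because it changes other repeats, it supplements excision and cannot replace it.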